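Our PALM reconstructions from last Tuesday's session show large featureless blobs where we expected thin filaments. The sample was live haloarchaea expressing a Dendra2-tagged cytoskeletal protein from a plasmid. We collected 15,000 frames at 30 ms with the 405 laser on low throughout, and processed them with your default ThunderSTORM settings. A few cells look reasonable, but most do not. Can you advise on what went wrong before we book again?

The likeliest cause is too many molecules emitting at once. Plasmid expression plus continuous 405 nm light can make spots overlap, and single-emitter fitting then merges them into blobs. Your few good cells may be the low expressers.

Play Tuesday's raw movies to separate three possibilities:

1. If cells glow continuously instead of blinking, the density was too high. Next time, bleach the already converted Dendra2 with 561 nm light, start with the 405 off, and add it only as blinks thin out. Aim for at most one spot per cell per frame.
2. If blinks are sparse but cluster in a lump, suspect aggregation, particularly if it also shows as one bright focus in the green channel. In Haloferax, even mild continuous induction into stationary phase can leave such foci after overnight regrowth. Grow the starter uninduced (with a tryptophan promoter, this needs trpA on the plasmid or chromosome), then induce briefly with less inducer in cultures kept in early log phase. Chromosomal expression is the fallback.
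3. If blinks are sparse but the structure shifts, motion is responsible. Your acquisition lasted 7.5 minutes, ample time for filaments to move. Reconstruct 1,000 to 2,000 frames at a time, add fiducial beads for drift, or fix cells in their growth salts.

Before rebooking, reprocess the later, sparser frames with multi-emitter fitting and filter out unusually wide or uncertain localizations, which may rescue some cells. Then check your next culture for filaments in ordinary green widefield, and begin the session with a 500-frame test.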